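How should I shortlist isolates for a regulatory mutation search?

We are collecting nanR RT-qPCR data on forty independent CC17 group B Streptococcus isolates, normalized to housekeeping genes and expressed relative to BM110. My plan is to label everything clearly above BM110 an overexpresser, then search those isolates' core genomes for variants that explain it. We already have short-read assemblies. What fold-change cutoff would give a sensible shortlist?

BM110 expresses less nanR than most of CC17, so ordinary isolates will look like overexpressers against it. It lacks SagCOH1II, a restriction-modification system present in roughly nine out of ten members of the lineage. The system blocks transformation and raises nanR transcription by methylating a site just upstream. Its absence makes BM110 easy to manipulate and leaves nanR at deletion-mutant level. Your shortlist could include most of the collection, and a core genome search could miss the cause entirely.

Fix the baseline before choosing a cutoff.

1. Compare restriction-modification genes in BM110 and your lineage, requiring complete reading frames. Use the assemblies, since mapping reads to BM110 hides genes it lacks.
2. Assign each isolate a carrier status, resolving contig breaks by PCR. Verify it with an enzyme blocked by this methylation, which should spare carrier DNA and cut the rest.
3. Check that each isolate retains the motif upstream of nanR. Methylation-aware sequencing can confirm the modification, which ordinary short reads cannot show.
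4. Work out what to expect. Here n × p is 40 × 0.9, so around thirty-six isolates should exceed BM110 without any special mutation.
5. Measure the gap with cDNA dilution series from a carrier and a noncarrier, and make sure your working dilution suits both. An F-fold rise takes log2(F) cycles off Cq at full efficiency.
6. Run both controls every time, and compare normalized expression by carriage, using one value per isolate.

Now shortlist isolates that reproducibly fall outside the spread of their own group. A carrier well above other carriers deserves attention, as does a noncarrier well above BM110.

There is little evidence on naturally negative CC17 isolates, so verify that yours cluster with BM110. Also, don't apply this adjustment to other genes without testing them, since almost none respond in rich broth.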